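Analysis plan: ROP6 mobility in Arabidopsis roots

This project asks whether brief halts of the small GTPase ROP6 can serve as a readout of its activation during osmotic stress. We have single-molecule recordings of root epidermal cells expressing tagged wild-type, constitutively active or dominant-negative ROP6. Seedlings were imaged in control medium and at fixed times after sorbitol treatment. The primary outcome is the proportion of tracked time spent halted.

Untreated wild-type will be the low reference. We will not assign that role to the dominant-negative protein, because such mutants can hold on to their exchange factors. Halts reflect binding to any slow partner, so an inactive protein on a frequently trapped activator could outrank the constitutively active one.

We will first list the candidate exchange factors and effectors of ROP6 and track them under identical sorbitol treatment. Expected trapping will be approximated as Σ pᵢfᵢ, where pᵢ is the share of time in each free or bound state and fᵢ is that state's trapped fraction. Variants will be compared at matched times, using detection settings checked against our localization precision.

Evidence for activator trapping comes from mammalian KRAS and is mixed even there, so it must be tested in roots. We will measure GTP loading by pull-down and compare area-normalized distances between ROP6 and its exchange factor against an inert membrane protein. High trapping, low loading and colocalization will be reported as suggesting unproductive upstream binding. A causal claim will require depleting the exchange factor.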